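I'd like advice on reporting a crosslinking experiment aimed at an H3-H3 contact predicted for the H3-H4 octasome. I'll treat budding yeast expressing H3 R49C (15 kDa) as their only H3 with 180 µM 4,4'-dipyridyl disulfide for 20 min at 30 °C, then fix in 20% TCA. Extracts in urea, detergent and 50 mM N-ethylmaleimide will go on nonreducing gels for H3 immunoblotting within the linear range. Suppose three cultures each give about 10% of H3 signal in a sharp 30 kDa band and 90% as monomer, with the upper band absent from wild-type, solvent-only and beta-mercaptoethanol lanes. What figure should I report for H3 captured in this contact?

If your figure proved wrong despite those controls, the likeliest blind spot would be the partner's identity. H3 joined to another protein of about 15 kDa would also require the cysteine and oxidant, and would disappear on reduction. However, the other yeast core histones lack cysteine, and indiscriminate partners should produce a ladder or smear. A single nonhistone protein would have to be the right size and abundant enough to capture a tenth of all H3, which is unlikely. Coexpressing a size-tagged H3 R49C would test this directly.

The other blind spot is dimer formation during extraction, when H3 carrying a thiopyridyl group could meet a free H3 thiol. Your TCA suppresses that exchange, and 50 mM N-ethylmaleimide rapidly caps free thiols as the proteins redissolve, so it should contribute little.

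I would report about 10% of H3 captured as a disulfide-linked dimer, consistent with the predicted contact. Each dimer contains two detectable H3 molecules, so the signal fraction needs no factor-of-two correction. This is the fraction trapped during your 20-minute treatment, which need not equal the fraction in octasomes at any instant.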